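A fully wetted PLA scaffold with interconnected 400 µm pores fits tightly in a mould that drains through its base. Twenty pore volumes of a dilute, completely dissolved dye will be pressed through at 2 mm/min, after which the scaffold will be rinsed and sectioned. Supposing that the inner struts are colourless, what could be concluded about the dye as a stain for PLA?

Model answer: Slow pressing in a draining mould raises the possibility that the material never reached the interior. Concentrated ceramic slurries infiltrate poorly at this speed, and are pressed at 100–200 mm/min instead, probably because water otherwise escapes and leaves an immobile mass of particles.

That process requires solids from which the liquid can separate. A dissolved dye travels with its water, so drainage leaves the remaining solution as fluid as before. Here the route to the drain also runs through the scaffold.

The ordinary reading therefore holds: at this concentration and contact time, the dye gives no visible stain that survives rinsing. There is no reason to repeat the pressing faster.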